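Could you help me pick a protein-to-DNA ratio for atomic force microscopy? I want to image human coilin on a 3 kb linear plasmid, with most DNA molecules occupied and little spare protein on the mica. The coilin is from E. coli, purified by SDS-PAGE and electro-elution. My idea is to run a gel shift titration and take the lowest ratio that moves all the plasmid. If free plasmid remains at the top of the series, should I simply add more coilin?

Digest the coilin with RNase before choosing any ratio. Human coilin purified your way still holds bacterial RNA, and an amount that shifts only some of a plasmid can shift all of it once the RNA is gone. Titrating the untreated stock would lead you to load too much protein, with RNA attached.

Begin with 0.5 units of RNase A plus 20 units of RNase T1 per 500 ng of coilin, for 30 minutes at 37°C, and adjust from there. Then titrate digested and mock-incubated portions against your plasmid. Include plasmid with enzymes only, as RNase A can bind DNA, and digested coilin only, as its bacterial DNA remains. Image those two controls as well.

Verify that the coilin stays soluble and that stained agarose reveals no RNA. Should either check fail, try anion exchange, or on-column 4–8 M urea washes with refolding, and check again. These remove most RNA from certain other proteins, but aren't established to restore DNA binding.

Take to the microscope the lowest ratio at which soluble, RNA-free coilin shifts all the plasmid.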